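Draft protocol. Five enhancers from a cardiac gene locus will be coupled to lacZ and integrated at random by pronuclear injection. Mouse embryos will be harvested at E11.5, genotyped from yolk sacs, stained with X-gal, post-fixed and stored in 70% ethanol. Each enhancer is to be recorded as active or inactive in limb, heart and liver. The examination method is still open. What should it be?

Comments. Two of these targets touch, and one has a colour of its own. Viewed from outside, label in a dark object can vanish or appear to come from the object next to it. This is probably why liver staining, just beneath the heart, can be missed in apparently straightforward whole mounts. An enhancer active in both would be recorded as cardiac alone, so liver negatives need sections.

1. Photograph the embryos intact, then process some for all five enhancers, heart-positive ones first.
2. Use 20-minute baths of 80%, 95% and three changes of 100% ethanol, then paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0. Exclude xylene, which can dissolve the stain.
3. Cut through heart and liver at 5 µm, alongside a nontransgenic control.
4. For a positive call, require blue liver cells on two sections and agreement among three independent embryos.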